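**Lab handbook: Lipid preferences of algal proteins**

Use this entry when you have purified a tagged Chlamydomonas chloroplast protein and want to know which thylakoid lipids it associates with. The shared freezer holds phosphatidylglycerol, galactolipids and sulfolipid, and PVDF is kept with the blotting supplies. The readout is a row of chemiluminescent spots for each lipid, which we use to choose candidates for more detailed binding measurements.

Western blot habit says to block first, but doing so here can weaken or abolish true signals. Bulky blockers may shield the small lipid head groups.

1. Spot 1 µL of each lipid dilution (10 to 0.01 mg/mL) in volatile solvent, and dry for 30–60 minutes. The range helps reveal weak binding.
2. Add your protein at 1–5 µg/mL to newly made 3% BSA in PBST (PBS with 0.1% Tween 20), because stale buffer can fail.
3. **Make this mixture the first bath the dried membrane enters.** Rock overnight at 4°C. Your protein can compete for lipid while excess BSA coats the PVDF.
4. Wash in PBST four times, 10 minutes each, to remove unbound protein.
5. Detect with primary and HRP-conjugated secondary antibodies, washing after each. Avoid saturation, which hides differences.
6. Run solvent, nonbinding-lipid, same-tag and known-pair controls, and confirm hits by liposome sedimentation, since spots can mislead.

Evidence for this order is narrow. For new lipids, nitrocellulose, Tris buffers or commercial strips, compare both orders with identical protein incubations and exposure.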